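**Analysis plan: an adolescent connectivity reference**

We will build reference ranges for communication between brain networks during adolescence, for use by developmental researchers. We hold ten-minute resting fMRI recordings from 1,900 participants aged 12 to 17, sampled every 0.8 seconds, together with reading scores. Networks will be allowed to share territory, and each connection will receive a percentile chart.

We will base the charts on stochastic PROFUMO with 100 or 150 modes, using 25 only for comparison. Coarse modes merge signals with different timing, so their ranges could reflect spurious connections. Richer fits add overlapping subcomponents alongside the large networks, which should yield sparser connectivity that is much more uniform across participants.

1. We will bring cortex and subcortex to about 5 mm FWHM smoothness and skip per-participant SVD reduction.
2. We will proceed only if the additional modes remain populated and free of artefact, individually and at group level. Classic PROFUMO can collapse to roughly 40, and newer software alone may not solve that.
3. We will match maps one to one with the coarse fit, retaining matched and unmatched modes.
4. Edges will be Tikhonov-regularised partial correlations, initially using 0.01, transformed with atanh.
5. Cross-validated prediction of reading scores, which the charts do not use, will decide the dimensionality.

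How much the group prior contributes to uniformity is unsettled, and it could narrow our ranges artificially. We will therefore re-estimate time courses without it and verify that half-scans still identify their owners.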